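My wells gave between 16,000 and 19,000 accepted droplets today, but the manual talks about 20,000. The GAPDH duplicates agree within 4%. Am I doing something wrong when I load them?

No, 16,000 to 19,000 accepted droplets is a good, normal result. The 20,000 figure is nominal, and some droplets are always lost in transfer or rejected by the reader. Concentration comes from the fraction that are positive, so these losses barely affect precision, and duplicates within 4% are reassuring.

Keep loading as you are and use today's data. The usual cutoff is 10,000 droplets per well. If you ever start approaching that, check for bubbles in the cartridge sample wells and slow down your droplet transfer.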